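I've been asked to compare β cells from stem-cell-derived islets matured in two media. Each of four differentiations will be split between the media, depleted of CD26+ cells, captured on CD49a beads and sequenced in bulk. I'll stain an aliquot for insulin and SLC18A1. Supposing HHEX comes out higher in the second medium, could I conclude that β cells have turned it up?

Batch variation is the obvious worry, but every differentiation supplies both arms. What bothers me more is that a binding rule decides which cells I call β. Such rules are exclusive only among the alternatives somebody tested. An antibody against doubly phosphorylated myosin light chain also binds a singly phosphorylated mutant on blots, probably because it mainly needs a phosphate that seldom occurs alone in normal samples.

Anything else my beads retain will have its transcripts credited to β cells. With this sort, δ cells can come along, sometimes as a sixth of the fraction, and they express HHEX. More δ cells would look like induction, and SLC18A1 wouldn't identify them.

Labs' results differ, so I need my own count. I'll pair insulin with somatostatin, score several hundred sparsely plated cells per preparation, and compare δ fractions between media. Before assigning HHEX to β cells, I'll co-stain its protein with each hormone.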